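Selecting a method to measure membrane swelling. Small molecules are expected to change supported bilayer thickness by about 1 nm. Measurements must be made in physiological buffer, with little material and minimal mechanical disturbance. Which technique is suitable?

I'd use AFM in buffer, in a low-force mode such as PeakForce or gentle tapping. It resolves bilayer height changes of about 0.1–0.2 nm, needs only micrograms of lipid, and lets you follow the same patch before and after dosing.

Deposit small vesicles at about 0.05–0.1 mg/mL on freshly cleaved mica with 2 mM calcium, above the lipid's transition temperature. Rinse early to leave incomplete coverage, since bare mica is your height reference. Use a soft cantilever, around 0.1 N/m, and keep the force at or below about 100 pN. Record a baseline, a vehicle control, a concentration series and a washout, on at least three independent bilayers. Hold the temperature steady and match any DMSO throughout.

The main trap is that a compound that softens the membrane lets the tip indent further, which can mask swelling. Measure at several forces and extrapolate towards zero. Track patch area as well, since many small molecules expand bilayers sideways. The step height also includes the water layer under the membrane.

If you can't accept any contact, or need to confirm that the bilayer itself has thickened, neutron reflectometry is the strongest alternative. It separates the lipid from the underlying water with ångström-level precision, but needs beamtime and more material. Solution SAXS also measures thickness well, if vesicles are an acceptable substitute.

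For screening many compounds, ellipsometry or QCM-D is more convenient, although both can confuse bound material with swelling. SICM is contact-free, but changes in surface charge on binding can produce false height shifts as large as your expected signal, even in physiological salt. Averaging scans at opposite bias doesn't cancel them, so I wouldn't rely on it here.

Before using precious compound, try a phase-separated DOPC/DPPC bilayer. Its domains differ in height by roughly 1 nm, giving you a direct test of whether your setup can see the effect.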